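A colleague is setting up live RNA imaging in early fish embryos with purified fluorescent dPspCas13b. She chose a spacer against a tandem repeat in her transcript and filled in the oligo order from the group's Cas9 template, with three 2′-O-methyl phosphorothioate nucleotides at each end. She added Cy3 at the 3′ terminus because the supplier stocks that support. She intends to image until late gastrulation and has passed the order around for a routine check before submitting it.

The spacer can stay, but the chemistry should move before this is submitted. The template treats both ends as available, whereas Cas13 holds its guide by the direct repeat, which in PspCas13b forms the 3′ end. A Cy3 on that end risks embryos that glow red yet show no labeled RNA.

She should put everything on the free 5′ spacer end: Cy3, then the three protected nucleotides if she wants them, then ordinary RNA through the whole repeat to a 3′ hydroxyl. The supplier can use a standard support, couple Cy3 as the last phosphoramidite, deprotect mildly and purify by HPLC. Either spacer modification improves signal-to-noise, and the repeat needs no protection for imaging through gastrulation.

The warning about 3′ Cy3 has a narrow basis, and protective chemistry alone on the repeat has not been shown to be harmful. She simply has no need to take that risk. I would pilot the revised guide alongside plain and non-targeting versions, judge nuclear spots by protein fluorescence, and verify them with single-molecule FISH.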